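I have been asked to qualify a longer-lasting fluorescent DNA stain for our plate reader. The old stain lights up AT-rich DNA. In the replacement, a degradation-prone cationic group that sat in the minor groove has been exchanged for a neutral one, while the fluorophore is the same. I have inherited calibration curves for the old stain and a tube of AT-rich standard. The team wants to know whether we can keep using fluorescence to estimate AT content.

I cannot assume that the new stain is merely less selective. The missing group may have both attracted it to AT pairs and kept it off GC pairs, so the remaining scaffold could actually prefer GC. That would turn our scale backward. The precedent is slim, so I will check by titrating both stains against matched AT-centered and singly and doubly GC-substituted duplexes in one buffer. I will fit affinities separately from brightness and rank both within each stain. We switch only if the orders agree, including the old stain's poorest substrates.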